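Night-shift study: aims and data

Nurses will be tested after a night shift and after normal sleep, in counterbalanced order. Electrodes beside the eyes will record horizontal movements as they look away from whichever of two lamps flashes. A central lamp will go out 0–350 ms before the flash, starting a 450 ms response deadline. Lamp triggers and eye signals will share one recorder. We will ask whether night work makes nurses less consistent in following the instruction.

The primary analysis will relate accuracy to the interval between the flash and the start of the first eye movement. In urgent human look-away tasks, movements begun about 100 ms after the cue go mostly toward it, whereas later ones are mostly correct. Using electrodes and having nurses serve as their own controls does not remove this dependence. If fatigue delays responses, a session average could improve while late errors become more frequent.

We will retain fast guesses, read direction from the sign of the deflection, and calculate correct / (correct + errors) in sliding windows of 20 ms, pooled within condition. Published results are not uniform across laboratories, so a pilot covering 0–300 ms will establish the curve on our equipment. If accuracy is still increasing at the end, we will first try a later deadline that yields intervals above 300 ms.

Each condition will be fitted with the larger of two sigmoids, one falling from 0.5 and one rising. We will report the dip, the time to 75% correct and the plateau, with trial-bootstrap confidence intervals. The conclusion about consistency will rest on errors within each condition's own plateau.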